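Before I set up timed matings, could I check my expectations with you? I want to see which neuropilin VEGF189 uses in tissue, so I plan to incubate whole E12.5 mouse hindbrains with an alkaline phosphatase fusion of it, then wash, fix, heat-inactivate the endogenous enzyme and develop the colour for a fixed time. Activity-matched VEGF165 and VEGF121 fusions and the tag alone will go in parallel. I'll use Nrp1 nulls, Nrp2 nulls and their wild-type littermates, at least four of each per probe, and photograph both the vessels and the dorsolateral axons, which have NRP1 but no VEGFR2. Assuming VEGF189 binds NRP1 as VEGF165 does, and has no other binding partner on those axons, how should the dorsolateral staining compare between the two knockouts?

I first want to be sure there would be axons to stain in the Nrp1 nulls, because a missing tract would look just like a missing receptor. NRP1 loss does disturb guidance and bundling, but the neurons generally still form and extend axons. To explain a blank dorsolateral region, those axons would have to be largely absent, which is far beyond the expected disorganisation. Displaced or loosened fibres would still bind the probe if they had a receptor for it. A neurofilament stain would document their presence, but I don't expect it to change the reading.

Next I wonder about VEGF189 sticking to heparan sulphate, since it is strongly basic. That could add diffuse matrix colour, but you're assuming no other partner on these axons, and the background would have to rival the concentrated tract signal to hide its loss. Comparing each mutant with its littermates at a fixed development time should show the difference. The same assumption rules out NRP2 standing in for NRP1 there, and the absence of VEGFR2 makes the axons a cleaner test than the vessels.

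So I expect dorsolateral VEGF189 staining to fall to about background in the Nrp1 nulls and to remain about as strong as wild type in the Nrp2 nulls. VEGF165 should follow the same pattern, while VEGF121 and the tag alone should give little or no axonal signal. Vessels in the Nrp1 nulls will be abnormal but may still stain through their other VEGF receptors, which would usefully show that the probe worked in those specimens. That pattern would support NRP1 as the neuropilin required for VEGF189 binding to these axons. I'd go ahead with the matings, allowing extra Nrp1 litters because nulls on some backgrounds die around or before E12.5.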